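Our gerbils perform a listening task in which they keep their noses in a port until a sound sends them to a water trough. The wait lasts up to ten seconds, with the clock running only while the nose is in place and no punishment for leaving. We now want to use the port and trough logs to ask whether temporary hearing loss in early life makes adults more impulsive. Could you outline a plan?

An early trough visit arises only when a gerbil both starts a response and fails to cancel it. Cancelled starts leave just an exit and quick reentry in the port log, yet may be several times more plentiful. Trough counts alone can therefore miss a group difference. Tally both kinds of pre-sound event per trial, including repeats, and report them as separate primary measures. Compare groups at short and long waits, choosing the boundary first, because differences may surface mainly at long ones. Transfer from rats is uncertain, so validate some withdrawals against video.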